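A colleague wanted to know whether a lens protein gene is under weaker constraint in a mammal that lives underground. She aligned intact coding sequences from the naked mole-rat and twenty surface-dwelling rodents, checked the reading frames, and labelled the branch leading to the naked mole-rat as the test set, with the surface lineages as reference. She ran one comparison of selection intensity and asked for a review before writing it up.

Her analysis is appropriate as it stands. A RELAX result can mislead when the test set contains several lineages, because they must share one intensity parameter, K, and one subclade can pull it above 1 while another is relaxed. That calls for testing each major subclade separately. Her test set is a single terminal branch, so no lineages have been pooled and there is nothing to split. She should report K and its p-value as usual, reading a significant K below 1 as relaxation and a nonsignificant result as inconclusive.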